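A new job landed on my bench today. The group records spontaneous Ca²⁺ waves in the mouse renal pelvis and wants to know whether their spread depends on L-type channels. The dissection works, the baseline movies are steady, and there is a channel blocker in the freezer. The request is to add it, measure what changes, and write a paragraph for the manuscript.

What would I believe after that experiment? If the bottle holds nicardipine, 1 µM may spare the waves, yet Cav1.3 could still be carrying them because it is harder to block than Cav1.2. If it holds isradipine, the same dose may erase them, yet some of that could be T-type inhibition. My paragraph would depend on what somebody happened to buy.

So I want both drugs, plus TTA-A2 to block T-type channels selectively and vehicle to reveal rundown, each in separate preparations. I'll climb from 1 nM to 10 µM by factors of ten, equilibrating for ten minutes and filming for five. For each mouse I'll summarise wave rate, size and reach, and check whether the wall still moves.

Agreement between the two dihydropyridines below 1 µM would let me argue for L-type dependence. An effect of isradipine alone earns only the label "isradipine-sensitive", even if TTA-A2 also points to a T-type contribution. Surviving waves won't establish L-type independence. I must also say that the Cav1.3 and T-type explanations remain unproven without genetic tests.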